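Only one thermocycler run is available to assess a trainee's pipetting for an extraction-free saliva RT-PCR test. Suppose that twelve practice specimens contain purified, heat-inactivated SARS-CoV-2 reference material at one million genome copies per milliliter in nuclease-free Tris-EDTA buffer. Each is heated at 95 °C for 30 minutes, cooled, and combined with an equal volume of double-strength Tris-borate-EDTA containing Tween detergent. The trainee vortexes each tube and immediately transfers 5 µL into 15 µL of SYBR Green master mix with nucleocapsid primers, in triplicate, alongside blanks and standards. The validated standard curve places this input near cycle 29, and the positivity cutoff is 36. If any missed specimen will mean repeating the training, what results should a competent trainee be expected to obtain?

A million copies per milliliter is 1,000 per microliter, so after twofold dilution each 5 µL transfer carries about 2,500 copies. Random sampling varies that by only about two percent. The seven cycles between 29 and 36 represent roughly a 128-fold margin, meaning we would need to lose over 99 percent of the template to miss a specimen.

Heating is the first opportunity for such a loss. RNA hydrolyses at 95 °C, but these specimens have no salivary nucleases, EDTA binds the metals that accelerate cleavage, and Tris becomes less alkaline when hot. Some breakage is likely, yet a short amplicon needs only a short intact stretch. Dilute material can also stick to plastic, although the Tween should limit that once added. Even losing three quarters of the template across these steps would only bring us to cycle 31.

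The buffer then travels into the reaction, where EDTA could take magnesium from the enzymes. With standard recipes, mixing 1 mM and 4 mM EDTA equally and diluting fourfold gives about 0.6 mM, against the several millimolar magnesium typical of an RT-PCR mix. That leaves most of it available. Borate falls to about 22 mM, and the diluted Tween is well tolerated, so we would expect a small delay at most.

Vortexing detergent makes foam, and pipetting immediately could draw some air. However, delivering half the volume costs about one cycle, and delivering a tenth costs a little over three. A miss would require an essentially empty tip, which a competent trainee would notice. Bubbles might widen the triplicate spread, but should not erase a specimen.

We should expect a competent trainee to detect all twelve specimens, near cycle 29 or slightly later, with triplicates generally within about half a cycle and blanks negative by the cutoff. We are confident that the procedure is very unlikely to force undeserved retraining, so the run can go ahead as planned.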